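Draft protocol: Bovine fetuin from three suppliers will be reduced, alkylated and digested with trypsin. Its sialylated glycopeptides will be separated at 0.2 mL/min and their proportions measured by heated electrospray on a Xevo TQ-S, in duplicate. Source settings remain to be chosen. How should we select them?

Comments: Easily broken molecules will be heated before identification, and energy supplied for one change can drive others. Heating certain sulfur compounds with thiolate to remove methyl groups, for example, can expel a sulfur too, giving a deceptively similar product. Here the source could remove sialic acid, making every supplier's fetuin look undersialylated.

For an antibody glycopeptide on this instrument, drying heat, gas flow and, less strongly, capillary voltage govern such loss, so a flat cone ramp proves little. Suspect the same for fetuin, and check.

1. Inject a pure sialylated glycopeptide and track the fraction losing one sialic acid.
2. Vary the three settings together around 400 °C, 400 L/h and 3 kV.
3. Screen cone and offset too, since tryptic glycopeptides may respond.
4. Adopt the lowest loss compatible with adequate signal.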